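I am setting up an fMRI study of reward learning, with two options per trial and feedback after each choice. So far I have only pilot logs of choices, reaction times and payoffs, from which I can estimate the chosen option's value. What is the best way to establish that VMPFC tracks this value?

As people learn, the value of their choice and their certainty about it grow together, and either could drive VMPFC. Your logs cannot separate them, so add a 50–100% confidence rating between every choice and its feedback. Enter confidence and chosen value as cue modulators in the same GLM, without serial orthogonalisation, each z-scored within participant and run. Using an independent VMPFC mask, test both coefficients against zero and against each other. Only a surviving value coefficient supports value coding beyond confidence, although a null one does not prove value absent.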